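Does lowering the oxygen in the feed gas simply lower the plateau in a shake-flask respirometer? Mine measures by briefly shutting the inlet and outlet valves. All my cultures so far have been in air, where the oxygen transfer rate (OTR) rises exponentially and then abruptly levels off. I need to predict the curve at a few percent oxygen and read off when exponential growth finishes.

Best answer: Expect the shape to change too. Scale the plateau roughly by the ratio of oxygen fractions, then draw a shoulder approaching it over hours. With little oxygen available, the headspace level falls appreciably during closures and as respiration increases, so the driving force for transfer keeps shrinking. Read the end of exponential growth where ln(OTR) against time stops being straight, since the plateau comes hours later. The evidence is limited, and depletion is only a likely contributor, so check your raw oxygen trace for dips and downward drift.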